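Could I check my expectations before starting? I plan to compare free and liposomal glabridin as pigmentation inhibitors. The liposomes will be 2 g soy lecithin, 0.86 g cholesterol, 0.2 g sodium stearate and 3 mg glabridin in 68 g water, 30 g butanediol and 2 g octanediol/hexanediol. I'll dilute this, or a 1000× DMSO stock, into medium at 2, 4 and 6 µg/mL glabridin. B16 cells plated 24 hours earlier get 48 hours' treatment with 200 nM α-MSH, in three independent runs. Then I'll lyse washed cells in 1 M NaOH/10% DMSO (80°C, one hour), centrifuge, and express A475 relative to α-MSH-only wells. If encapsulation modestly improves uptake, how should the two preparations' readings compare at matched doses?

The B16 melanin assay suits compounds added from concentrated stocks. It relies on the vehicle being negligible and on wells ending with similar cell numbers, so that total A475 reflects pigment production per cell. The DMSO stock meets the vehicle requirement at 0.1%. The liposome preparation, however, contains 3 mg glabridin in about 103 g, or roughly 29 µg/mL. Reaching 2, 4 and 6 µg/mL means making it about 7%, 14% and 21% of the medium.

The cells would then receive 2%, 4% and 6% butanediol, roughly 0.2 to 0.7 mol/L, together with 0.13% to 0.4% octanediol/hexanediol, which are membrane-active preservatives. They would also receive 1.3 to 4 mg/mL lecithin and roughly 0.4 to 1.3 mmol/L stearate. Such a formulation may suit skin protected by a stratum corneum, but a monolayer has no such barrier. Over 48 hours, growth inhibition is likely at the lowest dose and substantial death or detachment at the higher ones. Washing removes detached cells and their melanin, so the loss would read as inhibition and could easily exceed a modest uptake benefit.

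Residual lipid could also scatter light and raise A475, but after washing and centrifugation this should be small beside the cell loss.

The liposomal wells will therefore probably read much lower than the free-glabridin wells, possibly approaching the blank at the top dose, mainly because of vehicle toxicity. That gap would not demonstrate improved uptake. The liposomes should be remade in isotonic buffer without the diols and with much higher loading, for example 0.6 mg/mL or more to keep additions at or below 1%. Each dose then needs matched empty liposomes, a viability measurement and melanin normalized to cell number or protein. Under those conditions, modestly better uptake should give modestly less melanin per cell.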